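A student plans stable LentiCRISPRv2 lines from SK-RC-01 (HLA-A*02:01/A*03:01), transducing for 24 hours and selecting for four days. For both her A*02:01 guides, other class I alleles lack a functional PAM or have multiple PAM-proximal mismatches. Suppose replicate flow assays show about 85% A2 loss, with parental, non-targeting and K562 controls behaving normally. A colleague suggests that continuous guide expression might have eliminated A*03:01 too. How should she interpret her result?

Losing A*03:01 would require Cas9 to bind that allele, cut it and leave a disabling repair. HLA alleles are very similar, and an integrated vector gives weak off-target sites time to accumulate edits. However, Cas9 needs a PAM to begin unwinding DNA and close pairing beside it to proceed. A missing PAM or multiple PAM-proximal mismatches generally reduces cutting by orders of magnitude, so prolonged expression is unlikely to affect an appreciable share of cells. Large deletions at the intended cut cannot extend into A*03:01 either, because it lies on the other chromosome 6 homologue.

Downstream, disrupted A*02:01 stops supplying protein, and existing surface molecules turn over. The normal controls argue against failed staining or a general effect of transduction. The remaining 15% probably comprises unedited cells, in-frame edits and, soon after selection, residual protein.

She should interpret the result as efficient A2 knockout in about 85% of a mixed population, with A*03:01 very likely intact. A2 staining does not itself measure A3, so an A3-specific stain would document retention, but the guide design gives no reason to expect its loss.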